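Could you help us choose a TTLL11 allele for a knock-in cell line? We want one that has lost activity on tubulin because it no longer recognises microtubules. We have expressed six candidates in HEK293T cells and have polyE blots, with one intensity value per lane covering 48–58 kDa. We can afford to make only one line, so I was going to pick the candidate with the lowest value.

Remeasure before choosing, because that rule could select the wrong kind of allele. Your window includes an unidentified TTLL11 substrate lying between α- and β-tubulin. Recognition mutants continue to glutamylate it, so your best candidate may look fairly active, while the lowest value may belong to a dead or misfolded enzyme.

First, rerun the candidates on a tubulin-separating gel with wild type, empty vector, inactive E441G and binding-defective I594W. Keep loads in the linear range and check that enzyme levels are similar.

Next comes the decisive step. Mark both tubulins with subunit antibodies in a second channel, and measure α, the middle band and β individually. If they overlap, load less or run longer.

With R as β polyE divided by total tubulin, score each allele as (R_allele − R_empty)/(R_wild-type − R_empty). Shortlist those with low scores and a preserved middle band. Loss of all three bands points instead to catalysis, folding or expression.

This interpretation rests on qualitative overexpression blots, so test your favourite with purified enzyme and microtubules before editing cells.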